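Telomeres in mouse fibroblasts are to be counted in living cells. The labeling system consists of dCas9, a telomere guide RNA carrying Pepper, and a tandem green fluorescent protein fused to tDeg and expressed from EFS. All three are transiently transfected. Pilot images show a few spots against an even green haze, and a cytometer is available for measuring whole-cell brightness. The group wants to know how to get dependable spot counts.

A spot is visible when bound reporter stands out from free reporter, so begin with the free pool. In a simple model, its amount U changes as dU/dt = s − D(U), where s is synthesis and D is degradation, which cannot exceed some capacity V.

When s is well below V, U stays small. When s exceeds V, U accumulates at a rate of at least s − V until cell division dilutes it. A telomere has a finite number of Pepper sites, so surplus protein eventually adds only haze. When s is very small, too few sites are filled. The useful expression level lies between these extremes.

Even EFS can lie above it. In transient HEK293T transfections, expect whole-cell activation near twofold with EFS and a bright control, near tenfold with UbC, and near sixfold with the weaker miniCMV. These guides have a slim basis, limited to a four-copy reporter at 24 hours, and the capacity limit is inferred. The procedure for fibroblasts must therefore locate the window afresh.

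1. Build UbC and miniCMV versions to run beside EFS. A lower DNA dose is another option, but it needs testing.

2. Express each with and without circular Pepper, at comparable aptamer levels, and run cytometry at the planned imaging time.

3. Compute mean fluorescence with Pepper divided by mean fluorescence without it. Note any autofluorescence subtraction, which increases the result. Keep the highest ratio that combines a nearly dark control with usable signal.

4. Verify degradation against an untagged reporter under the same promoter. Expect tDeg to cut fluorescence by about 90% and MG132 to reverse this partly. If a correct construct still glows, compare transcripts by qRT-PCR and weaken the promoter.

5. If spots are dim, raise brightness per molecule with a twelve-unit split-GFP design, because raising s risks restoring the haze.

6. Add an N-terminal nuclear localization signal, which should preserve switching and can reveal about half again as many foci. Confirm the switching, then count.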